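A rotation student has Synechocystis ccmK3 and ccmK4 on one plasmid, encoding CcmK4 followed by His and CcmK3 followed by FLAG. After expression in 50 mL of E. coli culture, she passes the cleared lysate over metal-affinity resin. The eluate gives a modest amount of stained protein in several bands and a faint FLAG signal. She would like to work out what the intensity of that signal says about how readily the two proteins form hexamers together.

Start with how FLAG reaches the blot. Bait must remain soluble, keep its His tag and bind the resin. Partner must assemble with it and retain a detectable epitope. Within the blot's linear range, approximately,

S = k × H × n × d,

where S is the signal, k is the detection factor, H is the number of captured hexamers, n is their mean number of partner subunits, and d is the fraction of those subunits with readable FLAG.

The student wants n for the natural proteins, but tags can alter H, d and n itself. Her extra bands fit the apparent proteolysis of C-terminally tagged CcmK4, whose recovery also drops when CcmK3 is present. Same-end tagging weakens this pair's signal too, although the size and mechanism of that effect are not established. Dividing by recovered bait therefore cannot fully correct a poor design.

She should rebuild with **His on the N-terminus of CcmK4 and FLAG on the C-terminus of CcmK3**. The same reasoning gives the procedure for any untested pair.

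1. Because H requires intact protein, express each subunit alone, tagged at either end, and inspect solubility and extra bands. Retain insoluble subunits, since CcmK4, for instance, rescues CcmK3.
2. Because n arises only with both present, co-express all four position combinations in parallel. Give each gene its own T7 promoter and terminator, grow at 37°C, and induce with 0.2 mM IPTG for three to four hours.
3. Because k is unknown, include His-bait with FLAG-bait on the same blot as a reference for efficient mixing.
4. Because H = 0 forces S = 0, check bait recovery before interpreting blanks.
5. Choose intact, abundant bait with the strongest partner signal before making mutants.

She should expect a clear band below the control, since homo-hexamers accompany mixed hexamers that mostly contain one CcmK3. Isolating and dissociating a mixed species by native mass spectrometry confirms shared occupancy.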